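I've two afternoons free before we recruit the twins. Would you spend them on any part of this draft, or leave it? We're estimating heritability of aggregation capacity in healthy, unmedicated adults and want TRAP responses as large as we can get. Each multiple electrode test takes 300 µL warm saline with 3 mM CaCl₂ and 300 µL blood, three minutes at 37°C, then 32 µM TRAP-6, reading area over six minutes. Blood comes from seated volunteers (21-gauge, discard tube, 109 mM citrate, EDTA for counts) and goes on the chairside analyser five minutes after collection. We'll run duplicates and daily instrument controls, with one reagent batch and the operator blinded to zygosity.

TRAP-6 at 32 µM is already a strong stimulus, so more agonist is unlikely to buy much signal. The dilution, incubation and six-minute reading are conventional. Seated collection, a 21-gauge needle and a discard tube limit collection artefacts, and the EDTA blood is only for counts. Duplicates, daily controls, one reagent batch and blinding cover the main analytical concerns. That leaves the condition of the platelets when they reach the cuvette.

Five minutes after collection is very early. Whole-blood impedance testing normally allows about thirty minutes of rest at room temperature, because responsiveness can be reduced and unsettled just after venepuncture. Three minutes in the warm cuvette does not replace that. Identical timing for everyone helps, but you could still be measuring recovery from collection along with aggregation capacity. Individual noise would lower the heritability estimate, while handling shared by twins attending together could look like common environment. Duplicates from one tube would agree and reveal neither problem.

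Citrate is the other possible limit on amplitude. Your diluent supplies about 1.5 mM calcium after mixing, against roughly 5 mM citrate, so free calcium stays well below physiological levels. This is an accepted way to run the test, but hirudin preserves native calcium and often gives larger responses. Simply adding more calcium would risk clotting. I cannot tell from the draft how much either rest or anticoagulant would gain you, and changing them after recruitment starts would split the dataset.

I would spend the two afternoons on one paired comparison in about six volunteers who are not in the study. Draw citrate and hirudin tubes, and test each in duplicate at five and thirty minutes, using plain saline for the hirudin blood. Adopt a fixed thirty-minute rest unless the five-minute readings are consistently at least as large and as reproducible. Switch to hirudin if it gives consistently greater areas without worse duplicate agreement, and otherwise keep citrate. Leave the rest of the draft alone.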